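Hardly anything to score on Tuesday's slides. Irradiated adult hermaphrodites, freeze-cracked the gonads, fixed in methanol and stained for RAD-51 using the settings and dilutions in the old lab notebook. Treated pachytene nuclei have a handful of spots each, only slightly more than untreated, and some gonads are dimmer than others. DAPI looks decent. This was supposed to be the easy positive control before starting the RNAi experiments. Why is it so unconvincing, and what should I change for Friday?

My best bet is too little dose or an unsuitable interval before fixation, since you can see foci but little induction. At one hour, each gray may add less than one focus per nucleus, well below the predicted break number, so a low dose can look much like untreated. Yields differ between labs, so check yours with the comparison below. Old notebooks also often give an exposure time, which delivers less as the source decays or if the shelf position changes. Confirm the current dose rate, then give day-one adults about 60 to 75 Gy and dissect one to two hours later. That should fill pachytene nuclei with foci. Such doses can also shift where foci lie along chromosomes, so use about 30 Gy if position matters in your RNAi experiments.

Weak staining comes next, and the dim gonads suggest it contributes. DAPI can look fine even when antibodies penetrate poorly. Extrude the gonads fully, fix in 1% paraformaldehyde for five minutes, freeze-crack, and put them in methanol at minus 20°C for one minute. Wash in PBS with 0.1% Tween, block, and apply a fresh aliquot of primary overnight at 4°C, never letting the slides dry. Start Thursday if you want to image Friday.

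To separate the causes, compare untreated worms, the notebook dose and the high dose under both fixations, using identical imaging and whole-nucleus stacks. Improvement with dose points to the irradiation, while improvement with paraformaldehyde points to fixation.

Untreated gonads are your built-in staining control: expect a few crisp foci per nucleus in early to mid pachytene and almost none at the distal tip. If everything stays faint, try fresh secondary and borrow a proven RAD-51 antibody.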